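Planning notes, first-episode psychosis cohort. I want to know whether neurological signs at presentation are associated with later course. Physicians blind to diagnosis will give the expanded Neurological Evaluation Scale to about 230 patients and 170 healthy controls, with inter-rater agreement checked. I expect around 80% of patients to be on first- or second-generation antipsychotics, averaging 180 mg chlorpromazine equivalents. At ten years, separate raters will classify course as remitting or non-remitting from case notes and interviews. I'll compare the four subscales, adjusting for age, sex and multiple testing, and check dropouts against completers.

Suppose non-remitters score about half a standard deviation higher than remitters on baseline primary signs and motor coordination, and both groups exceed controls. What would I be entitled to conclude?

The first thing I'd examine is the medication, because antipsychotics do more than treat psychosis. They can cause tremor, rigidity, a persistent glabellar response and slowed movements, which overlap with primary signs and motor coordination. Since controls are untreated, some of the patient-control gap could be pharmacological.

For drugs to explain the difference between outcome groups, though, future non-remitters would need substantially greater exposure or sensitivity at baseline. Both groups are mostly treated, and 180 mg is a low average dose. As a rough calculation, even a half-standard-deviation difference in dose, with a dose-sign correlation of 0.3, would produce only 0.15 standard deviations. That could trim the observed 0.5 but is unlikely to erase it. I'd check by adding dose and drug class to the model and looking at the direction among the roughly 46 untreated patients.

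I also wonder about the examination itself, since visible illness can unblind a physician and poor attention can impair performance. But examiners cannot know the ten-year outcome, and separate raters assign it. Signs might partly reflect initial severity, which would affect their explanation while leaving the association real.

I'd conclude that more primary and motor coordination signs at presentation are moderately associated with a non-remitting ten-year course, and that signs are also elevated in patients who remit. I couldn't claim that they cause poor outcome, predate treatment or add information beyond other baseline features. Nor would they predict well individually: a random non-remitter would outscore a random remitter only about 64% of the time.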